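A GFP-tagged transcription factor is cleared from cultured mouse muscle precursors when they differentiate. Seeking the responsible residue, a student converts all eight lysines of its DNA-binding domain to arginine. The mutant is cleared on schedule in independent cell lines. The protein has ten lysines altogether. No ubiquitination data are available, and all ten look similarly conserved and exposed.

Question 1. Has the student excluded the DNA-binding domain?

No. One substitution might prevent normal clearance while the other seven cancel that effect, for example by destabilizing the domain. How often this happens is unknown. More cell lines would only repeat any bias in the construct.

Question 2. What should he build next?

He should make ten single lysine-to-arginine mutants, including all eight domain sites. Ubiquitination evidence would have let him start with a few singles and one small set, but ten unranked candidates are few enough to test individually. If none persists, small combinations can test for redundancy.

Question 3. How should he judge the new mutants?

He should first compare their abundance with wild type before differentiation and in cells kept proliferating. Loss of an already scarce protein says little, though normal abundance cannot rule out masking. He should then score the fraction of stage-matched cells retaining GFP, looking for agreement among lines. For a persistent mutant, localization and photobleaching recovery help exclude misplacement or tighter chromatin binding.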